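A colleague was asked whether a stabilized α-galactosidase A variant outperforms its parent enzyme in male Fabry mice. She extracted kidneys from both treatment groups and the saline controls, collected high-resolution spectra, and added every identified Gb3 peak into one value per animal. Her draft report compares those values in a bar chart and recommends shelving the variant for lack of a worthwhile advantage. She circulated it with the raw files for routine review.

The recommendation is premature, because this endpoint can conceal an advantage. Mouse kidney stores a substantial amount of Gb3 with one or two extra ceramide hydroxyls, and enzyme infusions do little to it. Even an excellent enzyme may leave the total at around half the saline level.

The existing files should allow a reanalysis. She should extract all three hydroxylation classes across C16–C26 chains and their unsaturated forms, allowing 15.9949 Da for each extra hydroxyl. One species list must serve saline and treated animals, with classes assigned by structure alone, regardless of which peaks fell.

After normalizing to internal standard and protein, she should sum each class per mouse. The decision should rest on the variant-to-parent ratio of geometric means for non-hydroxylated Gb3 and its confidence interval. A companion table should give all three classes and the total as percentages of saline.

That table will show what remains stored and whether the hydroxylated species resisted treatment here, which needs checking because the evidence is sparse. The variant may still prove no better, but the present chart cannot establish that.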